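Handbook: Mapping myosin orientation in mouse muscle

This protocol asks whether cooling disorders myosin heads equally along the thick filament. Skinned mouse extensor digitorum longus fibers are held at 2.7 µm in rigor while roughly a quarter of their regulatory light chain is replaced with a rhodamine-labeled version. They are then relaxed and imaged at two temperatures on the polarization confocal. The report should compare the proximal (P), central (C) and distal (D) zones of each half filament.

The label enters during rigor, when only some heads lie outside overlap. Expect those heads to take up more, making the P-zone brightest. Easier access probably outweighs any loosening of light chains by cross-bridge strain. This expectation comes from rabbit psoas, and findings vary among laboratories, so verify it in mouse.

1. Record sarcomere length during exchange, because the pattern is set then. Subtract your muscle's thin-filament length from half that value. With 1.1 µm filaments, overlap starts 0.25 µm from the M-line.

2. Measure the point spread function (PSF) with beads. A width near 470 nm merges the two P-zones, so expect a bright middle, possibly without a dark bare zone.

3. Fit total intensity with a separate label density, ρ, for each zone, convolved with the PSF. Start nonspecific binding at 10%. Compare against a uniform model, since blur also dims the ends. Take most care here, because extra label is easily mistaken for a structural difference.

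4. Combine the four parallel and perpendicular excitation and emission images, using the instrument calibration, to obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament axis. This quantity is normalized for intensity, so use it to judge conformation.

5. Fit zonal values at each temperature using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution. Bright zones contribute disproportionately to their neighbors' readings.

6. Refit with uniform ρ. P2 will probably change little, but any claimed cooling effect should survive both fits.

7. Run controls for analysis errors. Troponin C introduced in rigor should be brighter in the I-band yet give flat P2 once relaxed. Sarcomere-averaged P2 should match whole-fiber readings.

8. Exchange a few fibers at a longer length. If access governs uptake, the bright middle should widen, although this prediction is untested.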